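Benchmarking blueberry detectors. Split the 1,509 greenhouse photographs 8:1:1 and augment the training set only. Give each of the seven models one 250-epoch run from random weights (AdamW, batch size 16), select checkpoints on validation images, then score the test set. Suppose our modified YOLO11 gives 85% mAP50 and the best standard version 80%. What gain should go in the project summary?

Let's ask what mAP50 responds to. It rises when a model ranks correct boxes above false ones, with correct meaning the right class and at least 50% intersection over union. If our modification did nothing, we would expect it to land among the comparable standard models, give or take training and sampling noise.

Could a lucky seed supply the difference? With about 1,200 training photographs and 250 epochs, a rough expectation for run-to-run scatter is half a point to one point, or about 0.7 to 1.4 points for a difference between two runs. Luck would have to be several times that to produce five points. We are also comparing against the best standard model, which tends to favour the baseline. Seeds could shift the size of the gain, but are unlikely to erase it.

The test set is only about 151 photographs, so could it happen to suit our model? Each photograph probably contains many targets, and both models face the same images, so much of the variation in difficulty cancels. That leaves perhaps another point or two of uncertainty. Similar views of one bush could also fall on both sides of the split, but this would help all seven models and mainly limits what we can claim about new greenhouses. Augmenting only the training set and selecting checkpoints on validation images close the obvious routes to an inflated score.

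We should therefore report a gain of five percentage points. The summary could read: "The modified YOLO11 achieved 85% mAP50 on the held-out greenhouse test images, compared with 80% for the best standard model, a gain of 5 percentage points, with one training run per model." The relative improvement is about 6%, but percentage points are clearer.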